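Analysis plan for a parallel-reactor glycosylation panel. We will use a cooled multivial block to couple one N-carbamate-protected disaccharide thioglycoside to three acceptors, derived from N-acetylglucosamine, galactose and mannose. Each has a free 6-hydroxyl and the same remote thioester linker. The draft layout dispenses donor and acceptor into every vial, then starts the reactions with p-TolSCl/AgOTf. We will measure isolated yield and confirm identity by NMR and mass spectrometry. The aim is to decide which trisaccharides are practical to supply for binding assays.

The dispensing order will be revised before any yield is used to reject a target. The N-acetylglucosamine acceptor gives little product when promoter is added to the mixed partners, whether that promoter is p-TolSCl/AgOTf or NIS/TfOH. It gives about 70% when the donor is first activated with p-TolSCl/AgOTf. The draft layout would therefore make an accessible compound look impractical.

1. We will assign the N-acetylglucosamine vials to donor-first activation.
2. Whether the other two acceptors share the problem is unknown, so a few milligrams of each will be exposed alone to promoter under the planned conditions, quenched, and examined by TLC and mass spectrometry.
3. An acceptor that reacts, at the thioester or elsewhere, will be tried with donor-first activation. One that survives will be coupled on a small scale in both orders, and the better order will be carried forward. Any that cannot be checked will default to donor-first activation.
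4. Each full-scale donor-first vial will receive donor (0.2 mmol), dry dichloromethane (2 mL) and freshly activated 4 Å sieves (100 mg). After 30 minutes of stirring at room temperature, the block will be cooled to −78 °C.
5. AgOTf (0.6 mmol) in 1:1 ether/dichloromethane (0.5 mL) will be dispensed without touching the wall. p-TolSCl (0.2 mmol) will follow five minutes later.
6. We will require TLC evidence of donor consumption, expected within ten minutes, before slowly dispensing acceptor (0.18 mmol) in dichloromethane (0.5 mL) down the wall.
7. The block will warm to −20 °C over an hour. Each vial will be quenched with diisopropylethylamine (100 µL) when its acceptor is gone, and the contents filtered through Celite and purified.

Yields will be calculated from the acceptor and reported with the order of addition. We will judge each target on its yield under the order selected for it.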